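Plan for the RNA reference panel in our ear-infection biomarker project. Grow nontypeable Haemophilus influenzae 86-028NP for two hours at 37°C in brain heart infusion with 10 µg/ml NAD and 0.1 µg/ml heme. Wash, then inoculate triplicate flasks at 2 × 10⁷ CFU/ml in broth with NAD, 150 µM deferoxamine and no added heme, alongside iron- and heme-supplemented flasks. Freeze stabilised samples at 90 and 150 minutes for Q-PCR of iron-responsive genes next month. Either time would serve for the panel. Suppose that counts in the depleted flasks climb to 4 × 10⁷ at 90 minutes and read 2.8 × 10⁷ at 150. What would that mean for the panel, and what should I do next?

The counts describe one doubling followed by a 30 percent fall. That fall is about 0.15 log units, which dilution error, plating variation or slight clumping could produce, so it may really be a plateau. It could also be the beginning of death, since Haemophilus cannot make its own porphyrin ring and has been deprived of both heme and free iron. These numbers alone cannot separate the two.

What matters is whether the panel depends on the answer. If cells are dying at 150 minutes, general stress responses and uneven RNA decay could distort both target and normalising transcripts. That does not establish that the 90-minute samples are sound. The doubling records what the cells managed before that harvest, while their short-lived messages reflect their condition at it. Were they still healthy then? They made no net gain afterwards, so on either reading, plateau or death, you may have sampled just as their heme gave out. A preculture at only 0.1 µg/ml would have left little in reserve, and increasing that reserve is the direct way to keep them functioning through depletion.

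How much this harms the RNA is something only trial reveals. Limited experimental evidence in heme-sensitive strains suggests that yields can vary enough to defeat Q-PCR at the peak count, even when the later decline is mild. The usual remedy, about 2 µg/ml in the seed, is equally empirical, and a small extraction across replicate flasks will tell you if it suffices.

Neither time should go into the panel yet, because both risk unreliable RNA. Repeat the cultures from a seed grown with 2 µg/ml heme. Check for sustained counts through 150 minutes and consistent transcript yields among replicates before committing the samples.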